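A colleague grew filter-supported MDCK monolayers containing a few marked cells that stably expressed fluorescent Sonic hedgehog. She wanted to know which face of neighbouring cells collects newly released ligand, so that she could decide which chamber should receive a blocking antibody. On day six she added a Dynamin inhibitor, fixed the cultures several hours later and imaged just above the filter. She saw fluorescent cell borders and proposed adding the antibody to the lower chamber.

These images cannot settle the choice of chamber, because ligand had six days to accumulate before inhibition. In fly wing epithelium, a block after constitutive expression gives basal Hedgehog accumulation, yet expression begun with the block gives apically biased puncta and no basal buildup. The established pool can point to the wrong face.

She should repeat the experiment with an inducible construct, switching it on as uptake is blocked. Ideally, the block should affect only receiving cells, for example through inducible dominant-negative Dynamin, so that producers traffic normally. The stable line belongs alongside as a comparison, together with uninduced and unblocked filters. Labelled transferrin can confirm that uptake has fallen.

She should then collect sections every 0.5 µm from the filter to above the apical surface, set thresholds on uninduced cultures, and compare XZ views of the two expression schedules. Continuous basal signal after induction warrants a test for promoter leak.

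The fly pattern is qualitative and may not carry over to kidney cells. Her freshly induced cultures should determine which face collects new ligand.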